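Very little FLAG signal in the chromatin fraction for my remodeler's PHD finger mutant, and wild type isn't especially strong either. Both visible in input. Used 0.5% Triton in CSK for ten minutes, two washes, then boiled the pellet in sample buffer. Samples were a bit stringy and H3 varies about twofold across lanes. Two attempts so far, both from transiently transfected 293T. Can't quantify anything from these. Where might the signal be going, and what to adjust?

My best bet is that much of your signal is trapped in undigested DNA and never reaches the gel. Stringy samples pipette unevenly, which would also explain the variable H3. Resuspend the washed pellet from one six-well well in about 50 µL of CSK with 2 to 3 mM MgCl2, protease inhibitors, no EDTA and 25 to 50 units of Benzonase. Leave it for 15 to 30 minutes at room temperature, then add sample buffer and heat. Alternatively, sonicate in sample buffer until it pipettes like water. For a large remodeler, 70°C for ten minutes is less likely to cause aggregation than boiling.

Next likeliest is that you're extracting the protein. Remodelers often bind dynamically, and ten minutes in 0.5% Triton plus two washes can strip even wild type. Try 0.1% for five minutes on ice, with NaCl at no more than 100 mM and one detergent-free wash. Spin at about 1,300 g for five minutes and leave a little liquid behind, since the pellet is easily lost.

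Third, transient overexpression may swamp binding sites or partner subunits, leaving most of the protein soluble. Try a quarter as much plasmid, made up with empty vector, and harvest at 24 hours.

To tell these apart in one go, split a wild-type harvest between 0.1% and 0.5% Triton, digest both pellets, and run equal cell equivalents of input, supernatant, wash and chromatin. Probe for FLAG, H3, tubulin and the endogenous remodeler or a partner. Recovery at 0.5% means DNA was the problem, while recovery only at 0.1% means overextraction. If the endogenous protein stays bound while FLAG is soluble, suspect overexpression.

The mutant may really bind less well, so once H3 is even, compare chromatin FLAG normalized to H3 and input FLAG across three transfections. If wild type remains weak, move to stable or inducible lines near endogenous levels, or compare GFP-tagged versions by FRAP, which avoids extraction altogether.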